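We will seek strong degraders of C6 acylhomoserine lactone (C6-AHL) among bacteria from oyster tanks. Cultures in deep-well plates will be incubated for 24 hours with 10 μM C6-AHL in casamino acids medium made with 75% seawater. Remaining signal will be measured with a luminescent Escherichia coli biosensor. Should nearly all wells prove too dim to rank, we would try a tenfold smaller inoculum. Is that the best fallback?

Review: This fallback assumes that the cells are responsible for the darkness, although every well also shares a long soak in the same medium. Where a measurement rewards loss of signal, the vehicle alone may push all samples to the floor. Reducing the supposed active ingredient then achieves nothing.

Here, wells that stayed dim with fewer bacteria could even be taken as proof of exceptional potency, and you might advance strains with no activity at all.

Seawater-based casamino acids and R2A media can, without cells, abolish the response of another biosensor, Chromobacterium CV026, to this same dose. The explanation is still open. If the AHL is being destroyed, your reporter would suffer too, whereas interference peculiar to CV026 might spare it.

Your next experiment, and preferably your first, should therefore contain no isolates. Hold 10 μM C6-AHL for 24 hours in the medium and in phosphate-buffered saline (PBS), and compare the light each induces with a fresh standard. If both are bright, a smaller inoculum is worth trying. If only PBS is bright, use the medium just for growth. Pellet 0.5 mL of each culture, wash, resuspend in 0.5 mL of PBS with 10 μM C6-AHL, and rank the strains against cell-free buffer incubated with the same dose.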